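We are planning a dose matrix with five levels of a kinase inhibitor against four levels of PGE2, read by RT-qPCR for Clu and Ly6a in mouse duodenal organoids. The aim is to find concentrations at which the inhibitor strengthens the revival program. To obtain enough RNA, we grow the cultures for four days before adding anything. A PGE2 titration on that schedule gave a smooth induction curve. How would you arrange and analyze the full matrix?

Get your RNA by pooling younger wells, because the entire matrix could miss an enhancer if dosing begins on Day 4. These organoids have a burst of YAP activity lasting about three days from plating. If your inhibitor prolongs that burst, raising its concentration afterward may achieve nothing. A smooth PGE2 curve offers no protection, as PGE2 remains effective once the burst has passed.

Apply the inhibitor one day after plating, renew it with the PGE2 series the next day, and lyse on Day 3. Include zero doses on both axes and keep PGE2 below saturation. Add a 500 µM melatonin row to check sensitivity to enhancement.

For each dose pair and independent culture, calculate (pair − PGE2 only) − (inhibitor only − vehicle). Use linear normalized expression, since Ct values would test a different kind of interaction. Check consistently positive pairs by Sca1 flow with a death stain.

Only one compound, at high concentration, underpins this advice. Repeat a selected pair with Day 1 and Day 3 starts and equal exposures to learn whether yours depends on timing.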